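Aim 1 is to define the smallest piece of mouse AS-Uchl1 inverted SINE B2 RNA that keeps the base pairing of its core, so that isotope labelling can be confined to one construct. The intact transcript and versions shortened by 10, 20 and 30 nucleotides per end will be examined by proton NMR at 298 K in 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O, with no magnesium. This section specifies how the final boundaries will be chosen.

Overlay every fragment's imino spectrum, which reports base pairing, on the intact RNA's at equal concentration, and keep trimming after a mismatch. Passing requires all core peaks and no new ones. In this RNA without magnesium, removing 30 nucleotides per end disrupts native pairing, but further 3′ deletion restores it, so stopping early leaves nearly 40 unnecessary nucleotides. One nucleotide beyond that restored core, non-native signals appear. We will therefore vary each end independently, finish in single-nucleotide steps, and label the shortest construct whose 2D imino NOESY also matches the parent's.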